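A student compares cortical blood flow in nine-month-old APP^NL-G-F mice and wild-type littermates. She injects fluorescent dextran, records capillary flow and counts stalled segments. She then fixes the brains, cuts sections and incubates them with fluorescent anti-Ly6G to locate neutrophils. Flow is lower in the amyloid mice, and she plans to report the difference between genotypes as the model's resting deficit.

**1. When can neutrophil labelling distort such a comparison?**

Injected before recording, even 0.1 mg/kg anti-Ly6G can raise flow selectively in amyloid mice, probably by reducing adhesion, and so shrink the deficit. Evidence is sparse and mixed, so anyone labelling in vivo should compare flow before and after injection in both genotypes.

**2. Could that have happened here?**

No. The antibody touched only fixed sections, after flow had been recorded.

**3. What should she report?**

She should report 1 − (model flow/wild-type flow) with its confidence interval, as planned. No correction is needed.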